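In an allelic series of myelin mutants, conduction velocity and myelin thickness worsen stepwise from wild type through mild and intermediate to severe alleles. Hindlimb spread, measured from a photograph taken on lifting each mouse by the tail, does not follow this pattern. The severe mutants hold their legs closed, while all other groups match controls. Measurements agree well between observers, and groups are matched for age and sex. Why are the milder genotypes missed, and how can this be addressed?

The milder genotypes are most likely missed because the photograph is taken too early. Severe mutants hold their legs closed from the start, but mildly neuropathic mice can stay spread for a minute or two and only gradually close, while most wild types stay spread for six minutes. Even a 30 second test can miss them. Good agreement between observers shows that the measurement is reliable, but does not make it sensitive.

With ethical approval, film each control, mild and intermediate mouse from the belly side for six continuous minutes, suspended from a fixed support, stopping for distress. Short trials with rests may not substitute. With genotype concealed, measure the angle between the hindlimbs at 1 to 2 and 4 to 5 minutes, for example from tail base to each heel every ten seconds, skipping frames with twisting or climbing. Average each window for each mouse and make the late angle your main outcome. Timing may differ in your alleles, so first plot a few mice minute by minute and check that wild-type littermates stay spread.

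If the milder alleles stay extended throughout, they may be below the threshold for a postural defect. Conduction velocity tracks myelin thickness fairly continuously, but slowly conducting axons can still deliver enough impulses to extend the legs.

In that case, use a more demanding task. I would start with hind foot slips on 12 mm and 6 mm beams, after two or three days of training, because accurate placement depends on well timed sensory feedback. An irregularly spaced ladder is a good alternative, while hindlimb grip strength is better if you suspect weakness. Choose the main outcome beforehand and test for an ordered trend across genotypes.

Also look at CMAP amplitudes and axon counts in your existing recordings and sections. A drop confined to the severe allele would support the threshold explanation. If harder tasks remain normal, retest at an older age, and report the milder alleles as having myelin and conduction defects without detectable motor impairment, stating the suspension duration.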